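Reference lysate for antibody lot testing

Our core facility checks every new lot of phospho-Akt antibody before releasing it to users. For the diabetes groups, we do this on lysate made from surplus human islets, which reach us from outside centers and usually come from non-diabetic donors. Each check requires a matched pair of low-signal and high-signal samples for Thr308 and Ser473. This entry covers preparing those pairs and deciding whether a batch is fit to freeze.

Most people would make the high sample by adding insulin or IGF-1, then add more if the band stayed faint. That can yield two nearly identical lysates and get a good antibody rejected. Human islets from outside centers commonly carry ongoing mTOR/S6K1 feedback that weakens the IRS link between receptor and Akt. Step 3 addresses this and matters most.

1. Hold the islets overnight at 37°C in CMRL-1066 with 10% serum and approximately 5 mM glucose, so they can recover from the journey.
2. Count 150 by hand into 1 mL of this medium per tube to keep the input comparable. Serum withdrawal is not required. Exclude lithium, since it can cancel the restored response.
3. Treat the high sample with 100 ng/mL IGF-1 and MSDC-0160 together for 90 minutes at 37°C. The drug activates AMPK and quiets mTOR, helping the signal get through. Initially compare 10, 20 and 50 µM, and settle on the lowest that plainly increases both sites. Rapamycin is a poorer choice because it can inhibit mTORC2, which phosphorylates Ser473.
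4. Run vehicle as the low sample, plus each agent separately, to show what each contributes. Pretreat one extra combination tube with LY294002, since losing the increase confirms its dependence on PI3K.
5. Rinse cold and sonicate in lysis buffer with phosphatase and protease inhibitors to preserve the phosphoproteins.
6. Blot with an already approved antibody lot. Express phospho-Akt over total Akt relative to that donor's vehicle, because baselines differ. In resistant islets, the combination should also outdo IGF-1 alone.
7. Confirm a decrease in phospho-S6 (Ser235/236) over total S6 as evidence that mTOR was damped. Adjust the dose if there is none.
8. Freeze single-use aliquots at −80°C only when the pair separates clearly at both sites.

The rescue is not firmly established, and outcomes elsewhere are uneven, so qualify every batch. During setup, also try briefly stimulating starved islets with IGF-1, and use that simpler preparation if it succeeds donor after donor.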